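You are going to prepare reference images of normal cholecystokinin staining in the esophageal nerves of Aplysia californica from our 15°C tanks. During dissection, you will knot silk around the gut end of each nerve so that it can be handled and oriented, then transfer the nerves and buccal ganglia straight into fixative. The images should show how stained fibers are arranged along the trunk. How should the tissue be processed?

A three-day wait and a search for fading apply when a nerve is tied in a living animal to learn where its stained axons originate. This knot is a handle on tissue fixed immediately, so follow the standard procedure.

1. Anesthetize with 333 mM MgCl2 at about 50% of body weight to relax the animal.
2. Knot the silk beyond the stretch to be imaged and cut on its far side. Lifting by the thread spares the trunk from forceps.
3. Pin the tissue straight and fix it overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M Na2HPO4. Prompt fixation preserves the normal distribution.
4. Wash, permeabilize and block, to admit antibody and limit background.
5. Incubate at room temperature in our affinity-purified primary at 1:5000 for 4-7 days, wash, and apply secondary at 1:500 for 2-3 days. Whole mounts need time for penetration.
6. Wash and mount, using the thread to identify the gut end. Image the trunk and file the result as normal staining.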